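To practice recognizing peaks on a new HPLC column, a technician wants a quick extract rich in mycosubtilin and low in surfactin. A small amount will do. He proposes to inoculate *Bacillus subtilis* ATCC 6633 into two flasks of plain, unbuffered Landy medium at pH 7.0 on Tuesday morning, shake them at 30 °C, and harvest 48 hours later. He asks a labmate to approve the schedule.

The plan suits its purpose. The thing to look for in a mycosubtilin recipe for this strain is MES. When Landy flasks start at pH 6.5, using it at 100 mM leaves around one sixth of the titer obtainable with 100 mM MOPS, and the reagent depresses production even if pH never moves. His medium has no added buffer, so that concern does not apply.

Nor does he need to adopt MOPS at pH 6.5. That would be the default if yield were the goal, but he only needs enough material to recognize a group of peaks. An unbuffered culture started at pH 7.0 provides mycosubtilin with little surfactin at two days. Small surfactin peaks will be normal and should not be read as a sign of inhibition.

He should keep to the harvest time, since mycosubtilin and biomass both decline during stationary phase in unbuffered medium. The schedule is approved as written: inoculate on Tuesday and collect the cultures on Thursday morning.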